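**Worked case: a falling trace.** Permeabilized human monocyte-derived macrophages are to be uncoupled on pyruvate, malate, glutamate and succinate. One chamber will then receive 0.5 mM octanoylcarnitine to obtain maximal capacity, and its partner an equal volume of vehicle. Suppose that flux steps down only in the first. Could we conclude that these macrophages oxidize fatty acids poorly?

**Solution.** Drift is the familiar explanation for a late decline, but it would affect the vehicle chamber too.

The inference treats an added substance purely as fuel. A fuel that simply goes unused should leave an existing rate alone. A fall suggests interference with what was already running, and does not reveal how well that fuel could be used by itself.

Octanoylcarnitine at this concentration can lower uncoupled flux in human blood mononuclear cells and platelets. The evidence is slight and the cause unknown, so macrophages need their own test. The supposed result would suggest similar inhibition. It would establish no defect, and the final rate would understate capacity.

Repeat the pair to confirm the step, and take electron transfer capacity from the chamber without octanoylcarnitine. To answer the question about fat, use a separate, coupled chamber. Record flux with ADP and 0.1 mM malate, add octanoylcarnitine followed by cytochrome c, and subtract the first rate from the last.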